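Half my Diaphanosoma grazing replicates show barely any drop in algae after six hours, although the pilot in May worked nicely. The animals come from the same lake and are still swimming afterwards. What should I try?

My best bet is that the animals are removing too little to show reliably, either because handling has suppressed feeding or because they are smaller than in May. Diaphanosoma is delicate, and swimming doesn't prove it is feeding. Collect with short, slow tows and a closed cod end, keep the animals submerged, and transfer them with a wide-bore pipette. Let them recover for a few hours at lake temperature, then choose similar-sized adults, rejecting any caught in the surface film.

Check the expected depletion too. Ten animals each clearing 0.2 mL per hour remove only about 11% from 100 mL in six hours, which counting noise can hide. Aim for 20 to 30%, starting at around one animal per 4 mL.

Food is the next suspect. Above saturation, the percentage removed shrinks even when animals feed well. If you use lake water, it may also now contain more algae, or colonies and filaments they can't eat. A small cultured alga at about 0.2 to 0.5 mg C/L in filtered water addresses both problems. Algal growth and uneven resuspension can also mask grazing, so incubate in darkness and mix every bottle identically before sampling.

Before repeating, see whether the failures share a tow, sorter, loading order or bottle shape. Failures among the last bottles loaded would point to holding stress. Deeper, narrower water can lower clearance in Daphnia and Moina, and perhaps in Diaphanosoma, so use May's bottle type and fill depth throughout. Then compare usual and gentle handling, each at your present density and double it, with four bottles per combination and four animal-free controls. Improvement with gentle handling implicates stress, while success only at double density means the signal was too small. Scattered controls point to sampling or measurement. Look at the guts immediately afterwards, because full green guts in a failed bottle suggest feeding that you aren't detecting.

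If guts stay empty, try the cultured alga in artificial medium to test for something inhibitory in the lake water. If they are full, extend to 12 hours. Keep the flat replicates in your dataset, since dropping them would inflate the rate.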